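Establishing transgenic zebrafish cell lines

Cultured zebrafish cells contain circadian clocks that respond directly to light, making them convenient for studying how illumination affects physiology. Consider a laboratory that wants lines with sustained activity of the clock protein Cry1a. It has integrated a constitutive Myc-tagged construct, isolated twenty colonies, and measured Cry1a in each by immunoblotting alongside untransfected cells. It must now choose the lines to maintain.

The signal on such a blot comes from two sources, the transgene and the native gene, and reflects degradation as well as synthesis. These contributions are linked. Cry1a inhibits Clock-Bmal, which drives cryptochrome and period genes, and in mammals PER proteins protect CRY1 from destruction. Constant expression can therefore remove both native protein and stabilizing partners. Total protein may end up below the starting level while the transcript is plentiful and targets are strongly repressed.

For this reason, increased protein should never be a condition for keeping a colony. Retain every line with a full-length Myc band, including weak ones. Harvest lines and controls in the same culture format, lighting and time of day. Measure a direct target such as per1b against a stable, nonglycolytic reference, calculating relative expression as 2^(−ΔΔCt). Select lines whose repression is reproducible and exceeds the variation among control replicates. A diminished native band adds support.

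The evidence for a net protein decrease is slight and comes from mammalian cells. Whether it occurs in fish should be checked by comparing summed bands with target repression across independent lines.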